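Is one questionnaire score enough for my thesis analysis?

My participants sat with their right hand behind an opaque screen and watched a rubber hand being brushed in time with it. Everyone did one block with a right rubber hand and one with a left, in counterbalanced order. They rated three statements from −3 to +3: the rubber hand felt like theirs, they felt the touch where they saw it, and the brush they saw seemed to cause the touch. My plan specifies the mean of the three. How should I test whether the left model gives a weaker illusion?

Most people would average the three ratings and run a paired t-test, and that is the right choice for your experiment.

Combining touch and ownership causes trouble when the real hand lies visible beside the rubber one. There, people can feel touch on both hands even with a wrong-sided model, so the touch items dilute the fall in ownership. Your participants' hands were behind a screen. In that arrangement touch is felt mainly on the rubber hand, and your items ask about that relocation, which ordinarily weakens along with ownership when the model does not fit. You can follow your plan.

1. Check that all three items are coded so that higher values mean stronger agreement, and that each participant has both blocks.
2. Average the three ratings within each block, giving two scores per person.
3. Subtract the left-model score from the right-model score. A positive value means a stronger illusion with the matching hand.
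4. Plot these differences and look for entry errors, extreme values or marked skew. If the sample is small and the distribution is badly behaved, add a sign test as a check.
5. Calculate t = mean difference/(SD of differences/√n), where n is the number of participants, and obtain the p value using n − 1 degrees of freedom.
6. Report both condition means, the mean difference with its 95% confidence interval, and the effect size dz = t/√n.
7. Look at whether the right-model mean lies above zero, since that tells readers whether people tended to affirm the illusion at all. A table of item means is a useful descriptive addition.

If the difference is reliably positive, you can conclude that the left model produced a weaker illusion. If it is not, use the confidence interval to say how large a difference remains compatible with your data.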